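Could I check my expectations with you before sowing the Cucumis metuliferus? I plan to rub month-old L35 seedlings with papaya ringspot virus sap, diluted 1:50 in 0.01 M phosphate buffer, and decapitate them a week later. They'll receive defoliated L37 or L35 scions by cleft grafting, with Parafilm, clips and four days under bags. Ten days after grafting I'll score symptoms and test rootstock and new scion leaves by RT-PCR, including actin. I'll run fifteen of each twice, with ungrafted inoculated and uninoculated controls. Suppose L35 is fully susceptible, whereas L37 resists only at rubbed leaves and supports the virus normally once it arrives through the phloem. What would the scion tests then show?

Your graft delivers virus by a route that bypasses the resistance you describe, so the outcome depends on whether the rootstock is infected and the junction conducts in time.

I would first consider whether wounding or incomplete healing could keep a scion virus-free and mimic resistance. That would require the phloem to stay disconnected for most of the ten days. Young cucurbit grafts usually reconnect in roughly a week or less, and these are within one species. Defoliation also makes the scions sinks, drawing sap and virus into their new leaves. A few slow unions could give weak or negative results, but a general block is unlikely and would show in your L35 scions too. Nor is wounding likely to create lasting resistance in tissue that otherwise supports the virus.

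Decapitation could also remove much of the virus source, but a week should normally let it spread into the stem and roots of susceptible seedlings. Keep the inoculated leaves below the cut, and your rootstock RT-PCR will confirm infection.

You should therefore expect viral RT-PCR products from new leaves of most or all successful L37 and L35 grafts, with positive rootstocks and actin throughout. Symptoms should develop in both but may lag behind RT-PCR, so retest any negative scions a week later. Ungrafted, rubbed L37 should stay negative in its upper leaves, rubbed L35 should be positive, and uninoculated plants negative. That contrast would show that L37's resistance acts at entry or escape from the rubbed leaf and is bypassed by phloem delivery.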